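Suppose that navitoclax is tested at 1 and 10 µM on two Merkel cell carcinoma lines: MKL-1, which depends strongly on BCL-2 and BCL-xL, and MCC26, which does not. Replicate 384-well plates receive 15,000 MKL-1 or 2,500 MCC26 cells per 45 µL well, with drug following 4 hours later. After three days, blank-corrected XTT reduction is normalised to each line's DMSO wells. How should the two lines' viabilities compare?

We have six times more MKL-1 cells per well, so let's ask whether they could soak up enough drug to look resistant. At 1 µM, 45 µL holds 45 pmol, or roughly two billion molecules per MKL-1 cell. Even a generous million BCL-2 and BCL-xL molecules per cell would bind under 0.1% of that. Navitoclax is greasy, but at roughly 1 pL each, the cells occupy only about 0.03% of the well, so they would need to concentrate it about three thousandfold to take half. Any serum will bind much of the drug and buffer its free concentration, doing so similarly for both lines in comparable media.

Could the controls run out of food or space? MKL-1 starts at about 330,000 cells per mL, an ordinary density for this slow-growing suspension line. At roughly 0.1 pmol of glucose per cell per hour, an average of 20,000 cells uses about 150 nmol in three days, against about 500 nmol in typical RPMI. The larger, adherent MCC26 cells might reach roughly 10,000 to 20,000 and approach confluence. That could hide mild growth inhibition, but it would not hide extensive killing.

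Then we have the readout. Saturated XTT in the DMSO wells would understate the loss of cells, but the higher seeding compensates for MKL-1's weaker signal, and each line is normalised to itself. Apoptosis from this drug starts within hours, so after three days the killed cells should contribute little reduction. Erasing the contrast would take severe saturation, which nothing here suggests.

We should therefore expect MKL-1 to show clearly lower viability than MCC26. MKL-1 should be substantially reduced at 1 µM and very low at 10 µM, while MCC26 should stay near its control at 1 µM, perhaps with some less specific loss at 10 µM. The seeding difference may shift the exact percentages, but it should not change that ranking.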